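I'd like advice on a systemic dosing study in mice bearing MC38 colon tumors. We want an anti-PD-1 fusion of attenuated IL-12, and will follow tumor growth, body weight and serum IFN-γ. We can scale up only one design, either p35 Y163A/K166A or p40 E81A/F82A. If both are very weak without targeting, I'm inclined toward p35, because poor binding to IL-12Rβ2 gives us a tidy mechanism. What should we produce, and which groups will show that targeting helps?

Produce the p40 E81A/F82A fusion. That choice comes before the group design, because your study depends on the antibody restoring activity.

Both mutants are strongly attenuated and well tolerated in mice without targeting, so tolerability won't separate them. On PD-1-positive reporters, however, anti-PD-1 makes the p40 mutant, which binds cells poorly, much more potent. The p35 mutant still binds cells despite its weak binding to isolated IL-12Rβ2, and gains essentially nothing.

1. Make small batches of the anti-PD-1 p40 fusion and an irrelevant-antibody fusion with the same mutant, format and linker.

2. Titrate them together on IL-12-responsive, PD-1-high cells, such as activated mouse CD8 T cells, reaching doses that signal. Look for a clear potency gain. Good binding of the finished fusion does not demonstrate one.

3. Repeat with PD-1 blocked, which should remove the advantage.

4. Check that the CD8 T cells in your tumors have high PD-1 and respond to IL-12, since those are the cells this design is for.

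5. Scale up, and compare the targeted and untargeted fusions at equal molar doses. Include vehicle and anti-PD-1 alone, so that you can see what the antibody does by itself.

6. If you later want backup mutants, compare their binding with wild type by flow on cells with the complete receptor, without the antibody. Start with poor binders that still signal, and put each through step 2.

Is this sure to work? You can rely on a large PD-1-dependent gain for the p40 design on reporters, and on rescue in activated primary CD8 T cells. Those cell responses don't tell you how much tumor control your regimen will give, which is what the mice are for. Picking backups by cell binding is only worth a try, with the paired titration as the judge. Put your production run into p40 E81A/F82A and its matched control.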